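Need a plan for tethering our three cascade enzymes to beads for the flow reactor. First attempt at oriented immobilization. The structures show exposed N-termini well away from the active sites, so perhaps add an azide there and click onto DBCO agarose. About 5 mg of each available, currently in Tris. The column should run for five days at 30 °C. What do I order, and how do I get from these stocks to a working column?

Use an amide-linked azide, since the usual N-terminal reagent, 2-PCA, attaches reversibly and would probably leach enzyme over five days. Its stability depends on the protein and analogue, so you'd have to screen each enzyme separately. Order azido-PEG4-NHS ester, DBCO agarose, desalting columns and an empty column.

1. Desalt 1 mg of each enzyme into phosphate, pH 6.5, because Tris competes.
2. Add three equivalents of ester overnight at 4 °C. This favors the N-terminus, though some lysines will react.
3. Desalt twice and check activity.
4. Rotate each with 0.2 mL resin overnight at 4 °C, avoiding sodium azide. Measure unbound protein.
5. Wash with 0.5 M NaCl, assay, and pack a mixture weighted toward the slowest enzyme.
6. Test for five days at 30 °C, starting with a ten-minute residence time, before scaling up.

If activity suffers, reclone for sortase attachment, which gives strict orientation.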